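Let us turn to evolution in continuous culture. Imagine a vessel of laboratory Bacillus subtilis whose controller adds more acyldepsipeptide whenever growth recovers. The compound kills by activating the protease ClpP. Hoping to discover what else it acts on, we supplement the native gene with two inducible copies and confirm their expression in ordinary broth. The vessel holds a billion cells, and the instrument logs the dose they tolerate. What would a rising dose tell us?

Expression was checked without the drug. During exposure, the native promoter can surge past both additions, so measure ClpP in parent and engineered cells, varying inducer and drug separately.

Remember too that ClpP forms rings. One ordinary missense assembly defect can strand normal subunits in useless complexes, leaving resistance as frequent as before. At 10⁻⁶, our vessel already holds a thousand mutants. A modest rise may mean an added copy mutated, and a large rise the native one. Direct evidence is sparse, so sequence each locus in isolates before proposing another target.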